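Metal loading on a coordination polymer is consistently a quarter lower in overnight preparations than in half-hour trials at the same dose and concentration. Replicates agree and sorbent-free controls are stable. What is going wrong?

Most likely the coordination polymer is changing during the long soak. It binds metal quickly, then partly dissolves or rearranges, losing sites and releasing linker that can hold metal in solution. Copper uptake on ZIF-8 can overshoot and fall by about this much, even with excess sorbent. That does not hold for every preparation or solution, so check it in yours. Your replicates and controls argue against random error or losses to the vessel.

The next candidate is pH drift caused by the solid, which sorbent-free controls would miss. Prolonged stirring can also grind off metal-bearing fines that escape separation and count as unbound. If the solution contains competing ions, these may slowly displace your metal.

To separate these, sample at 10 and 20 minutes, then 0.5, 1, 2, 6 and 24 hours, measuring pH, target metal and dissolved framework metal or linker. A dip and rebound in dissolved target metal indicates release. Also soak some polymer overnight in metal-free medium before a half-hour loading, and compare powder diffraction before and after both the soak and overnight loading, since the metal itself may drive the change. Framework components in solution, a changed pattern or weaker uptake after presoaking point to instability. If restoring the pH restores loading, drift is responsible, while apparent recovery after finer filtration indicates fines.

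For instability, shorten the contact time or try a milder pH or less aqueous solvent. Control drift with a weakly binding buffer such as MES near pH 6, avoiding phosphate and citrate, which attack many frameworks. For fines, replace stirring with gentle rocking.

If you simply need loaded material, stop at half an hour and isolate it promptly, reporting that value as 30 minute uptake. Take equilibrium uptake from the late plateau.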